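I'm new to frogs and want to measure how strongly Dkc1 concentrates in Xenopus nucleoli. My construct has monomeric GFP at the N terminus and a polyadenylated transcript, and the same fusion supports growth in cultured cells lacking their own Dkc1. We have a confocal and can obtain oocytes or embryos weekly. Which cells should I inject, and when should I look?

Most people would fret about the tag, but a fusion that replaces the native protein is evidently functional.

Think instead about the age of the structure you're labelling. When it predates the tagged protein, brightness reflects the opportunity to get in, and long-standing occupants may leave very little.

Full-grown oocytes offer just such ready-made nucleoli. They take up tagged Gar1 and Nhp2, yet show no detectable enrichment of Dkc1 or Nop10, probably because those core positions are filled and slow to exchange. You would record little or no concentration for a real nucleolar protein.

Choose embryos, in which Dkc1 does accumulate. Inject at the one- or two-cell stage, trying 100–500 pg and settling on the lowest dose you can see clearly. Include fibrillarin as a positive control. Look about a day later, when gastrulation is over and nucleoli have formed. Leave the nuclei unwashed, subtract background, and report nucleolar intensity divided by nucleoplasmic intensity.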